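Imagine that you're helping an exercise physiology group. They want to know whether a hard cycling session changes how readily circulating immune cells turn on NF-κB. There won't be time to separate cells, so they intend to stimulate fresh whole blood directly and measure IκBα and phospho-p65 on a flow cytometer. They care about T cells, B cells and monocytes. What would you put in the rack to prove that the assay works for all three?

Many of you will say PMA and ionomycin, because that's what you use for cytokine staining. But IL-2 production needs calcium-driven NFAT, and today we're measuring NF-κB. PMA activates protein kinase C, which feeds into IκB kinase. In cultured PBMCs from healthy donors, PMA is enough to shift the entire T cell population, and the entire B cell population too.

Now, here is what catches people. In those same cultures, monocytes show no robust response to it, for reasons that remain unsettled. Trust that tube for everything and you could decide that perfectly good monocytes were defective. Give them LPS and they respond strongly, while the lymphocytes beside them stay put at thirty minutes.

Whole blood is a different preparation, so we take this as our opening design and check it on one resting volunteer.

First, set out three tubes of 200 microliters each. One gets vehicle, one gets 50 nanomolar PMA, and one gets ultrapure LPS at 100 nanograms per milliliter. For the pilot, add a fourth with PMA and ionomycin together.

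Second, give them thirty minutes in a water bath at 37 degrees Celsius.

Third, add two milliliters of BD Phosflow Lyse/Fix and keep them at 37 for ten more minutes.

Fourth, wash, and permeabilize in BD Perm Buffer II for thirty minutes on ice. Wash again, block, and stain for IκBα, phospho-p65 and your lineage markers.

Fifth, separate the three populations with CD3, CD20 and HLA-DR, and overlay each on its own vehicle histogram. You want IκBα going down and phospho-p65 going up.

Then ask whether PMA alone moved essentially all the T and B cells, and whether LPS moved the monocytes. Count the events in every gate, in case you're losing monocytes. Once the pilot passes, bring in the cyclists, and use PMA for their lymphocytes and LPS for their monocytes.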